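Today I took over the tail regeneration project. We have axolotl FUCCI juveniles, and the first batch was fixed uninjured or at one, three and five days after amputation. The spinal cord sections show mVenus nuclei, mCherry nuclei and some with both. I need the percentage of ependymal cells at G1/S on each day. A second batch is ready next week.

The natural move is to count every double-positive as G1/S, but this reporter shows both colors again at G2/M. Brief EdU would miss both groups. I will label next week's animals until fixation for longer than G2 plus M, roughly 9 hours, without letting labeled daughters reach G1/S. After setting mitoses aside, I will score unlabeled double-positives as G1/S and labeled ones as G2/M. Mitoses should be labeled, and mVenus-only nuclei should not. Findings vary among labs, so I will verify the color order live.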